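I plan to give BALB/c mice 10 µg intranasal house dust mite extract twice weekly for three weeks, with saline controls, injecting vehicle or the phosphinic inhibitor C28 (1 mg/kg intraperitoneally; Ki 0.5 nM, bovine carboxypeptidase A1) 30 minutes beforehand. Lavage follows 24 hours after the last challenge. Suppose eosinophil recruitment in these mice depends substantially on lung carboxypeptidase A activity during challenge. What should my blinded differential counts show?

Your counts should show fewer eosinophils in C28-treated, mite-challenged mice than in vehicle-treated, mite-challenged mice, most clearly as absolute numbers and probably also as a percentage. They will probably remain above the saline controls, whose lavage should contain mostly macrophages and almost no eosinophils.

The dose looks small, so it is worth asking whether enough inhibitor reaches the lung in 30 minutes. For a molecular weight of roughly 500, 1 mg/kg is about 2 µmol/kg, or around 3 µM if spread through body water. That is several thousand times the Ki. Even if only 1% were free in the lung, it would exceed the Ki about 60-fold, leaving room for somewhat weaker binding to the mouse enzyme. Small molecules are generally absorbed from the peritoneum within minutes, the lung is richly perfused, and secreted carboxypeptidase is accessible without entering cells.

Because you dose before every challenge, the enzyme should be substantially inhibited each time the allergen arrives. Given the dependence you propose, eosinophil recruitment should fall accordingly.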